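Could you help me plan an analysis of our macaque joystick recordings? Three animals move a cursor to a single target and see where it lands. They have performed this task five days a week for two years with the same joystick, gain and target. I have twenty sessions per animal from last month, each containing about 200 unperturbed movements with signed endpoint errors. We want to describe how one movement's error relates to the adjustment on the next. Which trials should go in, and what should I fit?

Most people would first regress the change in error on the current error across each entire session, and for your animals that is the right choice.

That approach becomes misleading when a session opens with an unfamiliar mapping between hand and cursor. The first errors are then large and share a sign, and they pull the slope toward a description of how the mapping was acquired. In that case you would have to isolate the later, stable trials. Your monkeys have used these exact settings for two years, so acquisition ended long before last month. Searching for a cutoff would gain you nothing and could discard useful movements.

1. Put each session's errors in their original order, keeping one sign convention, such as positive for overshoot.

2. Plot error against trial number as ordinary quality control, looking for recording faults or periods when the animal stopped working.

3. Pair each error e[t] with the change that follows it, e[t+1] − e[t]. Do not form pairs across sessions or across missing trials.

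4. Using all valid pairs in a session, fit e[t+1] − e[t] = b0 + b1·e[t]. Keep the intercept, and use bisquare weights so that a few slips of the hand have little influence.

5. Record −b1 as the adaptation rate, along with its 95% confidence interval and the number of pairs.

6. Shuffle the errors within the session many times, rebuilding the pairs and refitting each time. The rate is roughly one minus the lag-one autocorrelation, so even uncorrected independent noise scores about one. The shuffled values show whether the real order differs from that baseline.

7. Summarize the twenty session rates separately for each monkey, since repeated sessions are not additional animals.

In the write-up, call the rate an index of trial-to-trial adjustment. Stating what fraction of an error was actually corrected would require an explicit noise model, which these data may constrain poorly.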